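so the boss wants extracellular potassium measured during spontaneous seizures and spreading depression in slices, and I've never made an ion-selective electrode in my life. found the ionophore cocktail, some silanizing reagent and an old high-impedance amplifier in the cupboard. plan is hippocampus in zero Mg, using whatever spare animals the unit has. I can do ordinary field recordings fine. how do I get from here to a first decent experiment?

Get the electrodes and slices working separately, then combine them. Ask for mice of one strain, ideally three to six weeks old, since old animals are less dependable. Submerged rat slices usually seize with little or no spontaneous spreading depression, so if only rats are spare, use an interface chamber.

Pull unfilamented borosilicate and break the tips to 2 to 5 µm. Dry at 200°C for an hour, expose to silane vapour in a covered glass dish for 30 minutes with fume extraction, then bake off the excess. Backfill with 100 mM KCl, draw a few hundred microns of cocktail into the tip (check it's for potassium), and insert chlorided silver wire. Make several on the day.

The amplifier needs an input impedance of at least a teraohm. Calibrate in 3, 10, 30 and 60 mM potassium, replacing sodium, and accept 52 to 60 mV per decade. If the cocktail won't stay put, buy fresh silane. For poor slopes, suspect silanization, then old cocktail, then the amplifier.

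Cut 400 µm horizontal slices including entorhinal cortex. Use zero Mg with 5 mM potassium at 32 to 34°C, ideally at interface, otherwise on mesh at 6 to 8 mL/min, and allow an hour for events. Submerged mouse slices give spreading depression much more often with flow over both faces.

Record from CA3 in DC with a field electrode within 50 µm, and subtract its signal, because the potassium electrode also sees voltage. Expect roughly 10 to 12 mM during seizures and 30 to 60 mM during spreading depression. Recalibrate afterwards.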